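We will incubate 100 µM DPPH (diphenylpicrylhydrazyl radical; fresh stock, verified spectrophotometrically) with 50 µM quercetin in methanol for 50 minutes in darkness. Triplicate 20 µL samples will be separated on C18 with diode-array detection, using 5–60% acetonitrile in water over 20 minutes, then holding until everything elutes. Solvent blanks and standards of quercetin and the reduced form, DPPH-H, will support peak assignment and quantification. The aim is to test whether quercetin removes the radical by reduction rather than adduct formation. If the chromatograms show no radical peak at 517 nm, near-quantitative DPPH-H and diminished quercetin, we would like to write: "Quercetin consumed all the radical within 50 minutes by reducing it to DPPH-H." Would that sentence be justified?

If quercetin reduces all the radical in the vial, I expect exactly the chromatograms described. The stoichiometry is feasible, since 50 µM quercetin donating two hydrogen equivalents covers 100 µM DPPH. Near-quantitative DPPH-H, measured against its standard, would also leave little room for stable adducts.

Could I get the same traces with radical still present at 50 minutes? The verified stock rules out starting with degraded material, darkness limits photochemistry, and the final hold addresses late elution. But the detector reports only what survives the separation. DPPH is hydrophobic, so on this gradient it should spend a long time on the column, exposed to aqueous eluent, metal surfaces and trace reductants. Each injection contains at most 2 nmol, so very little reducing material would be needed, and the likely product is DPPH-H itself.

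Partial reaction in the vial followed by reduction during analysis would then give no radical peak, near-quantitative DPPH-H and diminished quercetin. I don't know that this happens on this system, but nothing planned excludes it. The blanks and both standards contain no radical, and the stock check bypasses the column. Nothing shows that surviving DPPH would produce a peak at all.

Reduction by quercetin is chemically likely, but these data alone would not justify the sentence, particularly “all” and “within 50 minutes”. I would carry a quercetin-free DPPH sample through the same incubation and separation, checking radical recovery and DPPH-H formation. I would also record the reaction mixture's spectrum directly at 50 minutes, allowing for product absorbance at 517 nm. If the control survives and the radical band is already gone in the cuvette, I would write that quercetin reduced DPPH to DPPH-H, leaving no detectable radical at 50 minutes.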